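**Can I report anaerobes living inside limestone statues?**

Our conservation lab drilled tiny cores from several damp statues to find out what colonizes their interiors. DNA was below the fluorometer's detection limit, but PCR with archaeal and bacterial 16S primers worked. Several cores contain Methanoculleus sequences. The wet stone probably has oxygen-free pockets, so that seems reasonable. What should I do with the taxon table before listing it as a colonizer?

Most people would delete the genera on a published contaminant list and accept whatever remains. That falls short because the lists mostly reflect bacterial surveys, while extraction blanks can also contain archaea, methanogens included. At your DNA yields, a contaminant could pass the filter and happen to suit wet stone.

What you need most is sequenced controls that could reveal Methanoculleus. Process fresh cores alongside drill rinses, field blanks, extraction blanks, and no-template reactions. Use both primer sets on everything, and sequence even the reactions that look empty.

Before filtering, compare the counts and prevalence of each exact variant in cores and controls. Where they overlap, check whether a strongly positive core could have spilled into the blank or been assigned its barcode. Confirm promising variants by independent extraction.

Variants that recur in stone and stay out of the controls are probable colonizers. Those equally evident in controls are possible contaminants. Without controls, report the detection with its origin unresolved. It could be genuine, but there is no established abundance threshold that would tell you.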